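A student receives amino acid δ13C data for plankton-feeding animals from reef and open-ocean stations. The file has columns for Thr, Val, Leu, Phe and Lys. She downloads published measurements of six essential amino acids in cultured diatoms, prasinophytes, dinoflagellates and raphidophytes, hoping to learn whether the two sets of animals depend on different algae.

**1. Why can she not rely on the published separation?**

It belongs to the full panel, and her file lacks isoleucine. Diatoms and prasinophytes are expected to overlap without it, whereas omitting lysine leaves all four groups distinguishable. Isoleucine contributes mainly to the second discriminant axis, so judging importance by the first would mislead her.

**2. How should she find out what her panel can resolve?**

She should fit two discriminant models to the cultures, one per panel, using δ13C minus each sample's mean for that panel and dropping one redundant column. She should then compare the diatom and prasinophyte cells of the leave-one-out confusion matrices, since good overall accuracy can mask one failed pair. This also tests an overlap known from just one library.

**3. What should she do if that pair merges?**

She should obtain isoleucine or combine the two classes. Combining them may hide the difference between reef and ocean feeding, in which case she should compare centred amino acids individually between stations and leave the algae unnamed.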